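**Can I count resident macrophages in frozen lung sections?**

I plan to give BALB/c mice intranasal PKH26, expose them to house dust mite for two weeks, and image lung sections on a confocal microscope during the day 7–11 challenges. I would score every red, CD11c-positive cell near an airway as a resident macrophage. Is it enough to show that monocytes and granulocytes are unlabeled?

**Best answer**

That is the customary check, but it passes even when another population carries signal. In this model, monocytes and granulocytes stay essentially negative by flow cytometry, while cells gated as CD11b-positive dendritic cells turn positive for a time during challenges. Dendritic cells express CD11c too, so your scoring rule could count them.

Add CD68 to the sections and identify macrophages with the red channel hidden. On day 8 and day 11 or 12, run companion flow samples from mice given dye and allergen, dye and saline, or allergen alone. Separate CD68-low dendritic cells from CD68-high macrophages, then measure how many are positive. Set thresholds on each instrument with the dye-free lungs.

Take an early harvest as well. With 75 µl of 13 µM dye given 18 hours before the first allergen, roughly four fifths of both the alveolar and interstitial gates start labeled. Red therefore does not imply alveolar origin, and each compartment needs its own baseline.

Count a red cell only after its markers establish that it is a macrophage.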